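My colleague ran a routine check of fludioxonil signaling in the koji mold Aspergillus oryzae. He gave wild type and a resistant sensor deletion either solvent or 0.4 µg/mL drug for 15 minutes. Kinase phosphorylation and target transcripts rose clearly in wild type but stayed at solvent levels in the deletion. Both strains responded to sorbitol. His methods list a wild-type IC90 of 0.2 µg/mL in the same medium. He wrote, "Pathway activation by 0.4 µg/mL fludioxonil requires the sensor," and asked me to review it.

His conclusion is sound, and he can keep the sentence as written.

Experiments with one concentration become misleading when that concentration is far above what inhibits growth. Excess drug may then stimulate the pathway by a second route, so a resistant mutant responds and the sensor seems to matter less than it does. To check for this, I divided his treatment by the concentration that inhibits wild-type growth by 90%, which gives 0.4/0.2 = 2. He is working close to the growth-inhibitory level, where sensor dependence is best judged, and there is no residual mutant response to explain.

The usual reading therefore applies. The wild-type increase shows that the treatment was sufficient. The deletion was compared with its own solvent control, and phosphorylation and transcripts agree. Its response to sorbitol shows that the downstream machinery can still be activated.

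For the figure, he should plot solvent and drug values for both strains on a common scale, include the sorbitol control, and give the dose and culture conditions in the legend. This claim needs no additional concentrations.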